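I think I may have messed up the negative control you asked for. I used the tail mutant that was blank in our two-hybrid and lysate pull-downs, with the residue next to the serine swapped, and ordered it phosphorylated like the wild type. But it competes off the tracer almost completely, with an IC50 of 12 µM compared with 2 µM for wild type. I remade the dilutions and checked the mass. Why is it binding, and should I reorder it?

You probably haven't messed up, and I wouldn't reorder it. A mutant that's blank in cells can still bind well as a synthetic phosphopeptide. The likeliest explanations are these:

1. The swap impairs phosphorylation, since residues beside the serine serve both the kinase and the binding partner. The synthetic phosphate bypasses that defect.
2. Sixfold weaker binding reduced the two-hybrid and pull-down signals, while a competition assay still reaches full displacement.

Both could apply, and moderate defects in each can multiply to look like a knockout. To distinguish them, compare wild-type and mutant proteins from cells on a Phos-tag gel, with phosphatase-treated and serine-to-alanine controls. Avoid relying on a phospho-specific antibody, since the swap may alter its epitope.

For the negative control, order the unphosphorylated wild-type peptide and run the same concentration range. If that competes too, check for assay interference or phosphate-independent binding. Keep the mutant data, as they're a useful result.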